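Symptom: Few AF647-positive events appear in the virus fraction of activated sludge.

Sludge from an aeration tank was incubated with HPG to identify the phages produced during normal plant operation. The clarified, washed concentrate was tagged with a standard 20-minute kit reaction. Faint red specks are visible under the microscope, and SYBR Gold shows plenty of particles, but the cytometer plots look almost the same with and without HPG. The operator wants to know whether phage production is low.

Reporting low production would confuse undetected phages with absent ones. Labeling that shows in a microscope exposure can be too weak to lift a virion above cytometer noise.

Remedy: Click a fresh aliquot slowly, with dilute dye and without oxygen. Purge all solutions with argon and prepare about 250 µL containing 0.1 µM AF647-picolyl-azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 25 mM each of fresh sodium ascorbate and aminoguanidine. Seal with little air space and allow six hours at room temperature, away from light. Argon protects the active Cu(I), and these conditions can give brighter phages on a darker background while leaving amplifiable DNA. Clean up on a 100 kDa filter, counterstain, keep at 4 °C and sort within 12 hours. Give the no-HPG control the same treatment and use it to set the gate.

Verification: The best duration for sludge is uncertain. Compare 30-minute and six-hour reactions, each against its own control, without changing detector settings. If you need infectious phages or unbroken genomes, test for those separately.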